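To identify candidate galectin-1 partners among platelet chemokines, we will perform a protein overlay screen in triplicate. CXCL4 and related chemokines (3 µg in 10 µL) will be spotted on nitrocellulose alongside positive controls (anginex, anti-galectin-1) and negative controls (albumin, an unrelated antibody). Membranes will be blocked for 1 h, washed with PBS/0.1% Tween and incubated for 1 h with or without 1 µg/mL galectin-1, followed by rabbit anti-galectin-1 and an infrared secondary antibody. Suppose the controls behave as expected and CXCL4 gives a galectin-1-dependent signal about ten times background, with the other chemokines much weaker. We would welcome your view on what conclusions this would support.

Your controls deal with the main detection artefacts. The membrane without galectin-1 shows that the antibodies are not simply sticking to CXCL4, and the negative spots show that galectin-1 does not adhere to every concentrated protein. The anginex spot confirms that the overlay can detect a known partner.

One concern is that adsorption could distort CXCL4 and expose a surface that is hidden in solution. That would have to account for most of a tenfold signal to make the hit spurious. CXCL4 is a small, disulfide-stabilised protein, spotted without SDS or reduction, so a good share should retain its fold. The related chemokines also share that fold and received the same treatment, yet bound much less. An immobilisation artefact remains possible, but it is not the likeliest reading and would not undermine a screen whose purpose is to nominate candidates.

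Charge is another consideration, since CXCL4 is basic and galectin-1 is acidic. However, related chemokines are generally basic too, and the signal survives washing at physiological salt with detergent, which argues against indiscriminate attraction. Unequal retention on the membrane could affect the ranking, although it would have to differ severalfold to erase your contrast. A total-protein stain of a parallel membrane would check that easily.

The result would support the conclusion that galectin-1 binds immobilised CXCL4 preferentially among the chemokines tested, making CXCL4 a sound lead candidate. It would not give an affinity, exclude the weaker chemokines as partners, or establish an interaction in platelets. I would next measure binding in solution, for example by microscale thermophoresis or NMR, and include lactose to see whether occupying the sugar-binding site affects it.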